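What gets thrown out when scientists tidy their data? Microbiologists who capture gut bacteria with a sugar-binding protein often discard species undetected in the starting sample. Yet capture can concentrate rare cells enough to reveal them, so real binders disappear.

Plant geneticists hunting short regulatory sequences may dismiss any that appear fused to the adjoining protein's code in other species. But real regulators can come in fused versions too. Each filter mistakes unusual for false.

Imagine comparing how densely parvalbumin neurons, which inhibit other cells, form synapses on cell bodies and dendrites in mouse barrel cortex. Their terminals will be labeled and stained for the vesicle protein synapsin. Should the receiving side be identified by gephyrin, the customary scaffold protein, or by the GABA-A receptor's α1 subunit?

Either stain becomes an entry requirement, shortchanging any group that often lacks it. Here the counterparts of rare bacteria and fused regulators are synapses without detectable gephyrin: a fifth to a third of those on cell bodies, but only about a tenth on dendrites. Requiring it understates the cell body's share.

Choose α1, and count synapsin-positive terminals lying within about 0.15 micrometers of a receptor spot on the cell. Because that stain's completeness is unmeasured, identify some synapses independently, ideally by electron microscopy, and find the fraction detected in each location. Subtract chance matches, then divide the cell-body and dendrite counts by their own detection rates.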